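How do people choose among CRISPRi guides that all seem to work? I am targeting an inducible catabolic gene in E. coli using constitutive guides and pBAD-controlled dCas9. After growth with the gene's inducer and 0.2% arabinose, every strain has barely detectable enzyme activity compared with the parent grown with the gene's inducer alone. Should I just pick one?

Don't pick yet, because the sugar may be doing the silencing. This happens with gusA, probably through catabolite repression. Test your gene by growing a no-guide strain with and without arabinose.

Redo the comparison with the gene's inducer but no arabinose, since merely matching sugar across cultures cannot recover the lost signal. Promoter leak alone can provide dCas9 for approximately 100-fold repression, depending on the construct. Divide no-guide activity by each guide's activity and choose the largest ratio. Reserve arabinose for uniformly weak knockdown, starting very low and preserving control activity.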